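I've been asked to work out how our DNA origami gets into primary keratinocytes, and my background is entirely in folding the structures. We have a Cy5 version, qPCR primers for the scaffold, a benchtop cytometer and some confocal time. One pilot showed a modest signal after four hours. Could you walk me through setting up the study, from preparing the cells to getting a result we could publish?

First establish that your signal is internalized origami, since surface binding and Cy5 released by degradation can both mimic uptake.

- Grow passage 2 to 4 keratinocytes in low-calcium, serum-free medium. Use 24-well plates at 60 to 70% confluence, because crowding triggers differentiation.
- Remove free staples and check integrity by gel after four hours in conditioned medium, where low magnesium and nucleases may damage structures.
- Try 1, 5 and 20 nM for 1, 4 and 24 hours. Include untreated, Cy5-staple and free-dye controls, plus a short 4°C incubation.
- Wash, treat with DNase, detach and record 10,000 live single cells. Verify that the digestion destroys your structure.
- Confirm with scaffold qPCR normalized to a genomic gene, and confocal stacks with membrane and lysosome stains. Neither proves that structures remain folded.
- At the earliest clear time point, test 30-minute pretreatments with chlorpromazine (15 µM) for clathrin, EIPA (25 µM) for macropinocytosis and polyinosinic acid (50 µg/mL) for scavenger receptors. Check viability, and use transferrin, dextran and acetylated LDL as the respective control cargoes. If only a few percent of cells take up origami, choose doses that damage far fewer cells than that, since DNA entering leaky cells can mask inhibition, especially in qPCR.

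For publication, confirm the leading route by siRNA, since these inhibitors have overlapping effects, and repeat in three donors. If the signal stays modest, add more dyes per structure before raising the dose. Mitochondrial Cy5 staining is a useful warning of degradation.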